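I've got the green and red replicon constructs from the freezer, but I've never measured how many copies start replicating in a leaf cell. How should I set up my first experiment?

I'd start with a dilution series of a 1:1 mix and count green, red, double and dark cells. The more copies that start replicating, the fewer cells show just one colour. I'm assuming these are Agrobacterium-delivered replicons that can't move between cells, so check the maps first.

Streak both strains, grow overnight cultures with selection, and resuspend in 10 mM MES at pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. After two to three hours, mix and dilute to total OD600 values of 0.3, 0.1, 0.03, 0.01, 0.003 and 0.001, topping up to 0.3 with empty-vector bacteria. Infiltrate separate patches on four- to five-week-old Nicotiana benthamiana, using at least four plants and rotating positions. Include each colour alone and empty vector alone to set thresholds and check bleed-through.

Image on days two, three and four, then use the earliest day when counts level off. Score about 300 lower epidermal cells per dose per plant in random fields, using sequential confocal channels and a narrow red window to exclude chlorophyll. Mounting discs in water and counting nuclei makes the interlocking cells easier to tell apart.

Assuming independent establishment, the mean number of green founders per cell is -ln(fraction of all cells lacking green). Do the same for red and add them. For example, if half lack green and half lack red, that's 1.4 founders per cell. Use doses where roughly 20 to 80% show each colour, and treat plants as your replicates. Report green's share of founders for each repeat too, since equal delivery needn't give equal founding, even with both replicons on one plasmid. Imbalance makes doubles rarer, so converting the double fraction alone on a 50:50 assumption underestimates founders.

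Check that the double fraction is close to the total green fraction multiplied by the total red fraction. Too many doubles suggests uneven delivery, while too few suggests that one replicon excludes the other, making your estimate low. If some cells escaped delivery, ignore dark cells and use ln(1 + doubles/red-only) for green and ln(1 + doubles/green-only) for red.

This measures successful launches at a given dose, including T-DNA delivery, which you can check with non-replicating reporters. If your constructs are for in vitro transcription, titrate mixed RNA in protoplasts instead. For founders during natural spread, use movement-competent versions and score cells neighbouring the first infected one.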